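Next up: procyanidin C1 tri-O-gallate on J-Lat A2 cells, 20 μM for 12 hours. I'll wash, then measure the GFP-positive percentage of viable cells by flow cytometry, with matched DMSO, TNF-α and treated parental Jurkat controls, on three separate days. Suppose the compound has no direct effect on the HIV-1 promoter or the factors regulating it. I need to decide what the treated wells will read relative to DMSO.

With no action on the promoter or its regulators, the treated cells should keep their usual low rate of spontaneous GFP expression, typically a few percent or less.

Could toxicity at 20 μM raise the figure anyway? One route is selective loss or slowed growth of GFP-negative cells. To double a small positive fraction, the compound would have to remove roughly half the negative cells while sparing the positive ones, and there is no reason to expect that preference in a clonal line. Killing both equally leaves the percentage unchanged. Twelve hours is also only about half a Jurkat doubling time, so growth differences have little room to reshape the population.

Another route is a stress response that turns on the promoter. That would need injury severe enough to drive transcription, yet mild enough to leave the cells viable while GFP accumulates and matures, all within 12 hours. Nothing here points to that at this dose. Dying cells can be autofluorescent, but the viability gate removes most of them, and the treated parental Jurkat cells would reveal any remaining green signal that is not GFP.

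TNF-α should give a clear rise, confirming that the cells can respond. The procyanidin wells should read essentially the same as DMSO, at about onefold within ordinary well-to-well scatter, on all three days.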